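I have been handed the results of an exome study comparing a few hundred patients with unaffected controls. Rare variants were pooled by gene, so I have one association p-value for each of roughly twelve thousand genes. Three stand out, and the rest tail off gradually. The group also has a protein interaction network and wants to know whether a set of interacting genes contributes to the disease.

HotNet2 suits this, but it essentially filters the shortlist I supply, so that list matters most. I will give heat of −log p to network genes with a Benjamini–Hochberg false discovery rate (FDR) below 0.5, and zero to the rest. If fewer than 20 qualify, as I expect, I will heat the top 20 regardless of significance.

Demanding FDR below 0.05 would discard modest true signals and might leave too few genes to run. Local FDR inflection points are unstable, and padding to 50 or 100 could make most reported genes false.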